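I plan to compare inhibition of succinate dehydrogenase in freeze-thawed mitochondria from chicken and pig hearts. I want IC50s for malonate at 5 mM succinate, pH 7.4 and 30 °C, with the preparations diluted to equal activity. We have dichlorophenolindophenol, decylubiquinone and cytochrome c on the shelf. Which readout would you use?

I first check whether a readout adds anything that could push the inhibitor off its target, since that would understate potency. With carboxamide fungicides, the dye assay does just that. Its decylubiquinone vies with them for the quinone pocket and can skew a species comparison.

That requires a common binding site, however. Malonate binds where succinate does, on a different subunit and far from the quinone pocket, so decylubiquinone cannot take its place. Its competitor is succinate, whose concentration is already part of the quantity you want.

Go ahead with the usual dichlorophenolindophenol assay, including decylubiquinone. Follow the absorbance fall at 600 nm across your malonate series, and report each IC50 at 5 mM succinate.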